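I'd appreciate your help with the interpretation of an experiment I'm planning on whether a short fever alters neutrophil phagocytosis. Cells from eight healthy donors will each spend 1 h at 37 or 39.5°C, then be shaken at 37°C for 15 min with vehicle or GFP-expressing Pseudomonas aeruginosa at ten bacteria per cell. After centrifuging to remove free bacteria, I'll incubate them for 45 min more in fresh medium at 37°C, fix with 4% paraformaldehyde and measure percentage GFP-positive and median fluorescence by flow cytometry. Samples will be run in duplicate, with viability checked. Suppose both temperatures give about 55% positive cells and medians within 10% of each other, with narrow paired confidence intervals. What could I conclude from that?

Let's draw a neutrophil with one bacterium inside and another stuck to its surface. The cytometer counts both, and centrifugation won't remove the attached one, so our 55% may overstate ingestion somewhat. Could that hide a temperature effect? We would need warmed cells to bind normally yet leave a large share of their bacteria outside. But engulfment takes minutes, and we give viable cells another 45 minutes at 37°C after removing free bacteria. An hour at 39.5°C is a mild stress, unlikely to stall engulfment for that long. Surface bacteria are therefore probably a minority in both groups, and microscopy with an antibody against Pseudomonas on a few unpermeabilised samples could put a number on them.

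Next we follow the ingested bacterium, whose GFP can fade under oxidant attack in the phagosome. In principle, warmed cells could take up more bacteria and also bleach them faster. Those changes would have to cancel closely in both percentage positive and median fluorescence, consistently across eight donors. Some fading is likely, but such tidy cancellation is much less likely than little change in either process. We also aren't at a ceiling for percentage positive, since 55% leaves room to move in both directions.

We can therefore reasonably conclude that an hour at 39.5°C has no substantial effect on subsequent phagocytosis of P. aeruginosa under these conditions. The narrow paired intervals make this an informative negative result, and we should quote their limits as the largest effects compatible with the data, describing the measurement as cell-associated GFP. Our conclusion covers prior warming of isolated neutrophils followed by uptake at 37°C. It doesn't extend to bacterial killing, uptake while the cells are still hot, or a whole fever with its accompanying cytokines.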